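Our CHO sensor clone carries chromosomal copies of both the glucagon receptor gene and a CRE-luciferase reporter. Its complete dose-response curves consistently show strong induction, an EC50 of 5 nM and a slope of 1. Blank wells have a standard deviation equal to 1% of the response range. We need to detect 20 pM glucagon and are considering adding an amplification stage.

A well's curve sums its cells' responses. With transient co-transfection, uneven plasmid loads may make that curve understate sensitivity, so the receptor should be integrated before deciding. Your clone already has both genes integrated, so take its EC50 at face value.

For a slope of 1, the fractional response is c/(c + EC50). At 20 pM, that is 20/5,020, or 0.4%. Detection requires three blank standard deviations, or 3%, which corresponds to about 150 pM. The shortfall is real, so go ahead with amplification and then recheck against the new blanks.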